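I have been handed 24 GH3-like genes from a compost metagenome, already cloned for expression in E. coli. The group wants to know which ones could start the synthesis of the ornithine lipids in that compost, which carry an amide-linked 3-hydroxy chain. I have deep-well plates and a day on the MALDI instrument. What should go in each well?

An active enzyme of this kind can leave no detectable product in living E. coli, so spotting cell lipids could lose me real hits. I'll start with crude lysates, adding ATP, Mg²⁺, ornithine and free fatty acid sonicated with Triton X-100. Every clone, and the empty vector, gets one palmitate well and one 3-hydroxy acid well. The mature lipid tempts me to skip palmitate, but the hydroxy acid can give a far weaker signal. That preference is known from just one enzyme, so I'll compare the paired wells for each gene.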